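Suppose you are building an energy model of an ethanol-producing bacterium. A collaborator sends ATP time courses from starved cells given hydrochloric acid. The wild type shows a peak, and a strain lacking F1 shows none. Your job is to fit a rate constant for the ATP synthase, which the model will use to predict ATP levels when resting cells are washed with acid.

Your constant will inherit any error in the background you choose. Starved cells lacking F1 may barely make ATP by any route, while metabolically sound cells lacking FO can still respond to acid. Fitting the whole peak could therefore inflate the rate.

Before fitting, ask for wild type and both deletions, each given parallel acid, mock and 5 mM glucose pulses. Accept only a mutant whose ATP rises normally on glucose. Fit provisionally to the wild-type acid rise minus that mutant's, both corrected for mocks. Without such a mutant, leave the constant undetermined.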